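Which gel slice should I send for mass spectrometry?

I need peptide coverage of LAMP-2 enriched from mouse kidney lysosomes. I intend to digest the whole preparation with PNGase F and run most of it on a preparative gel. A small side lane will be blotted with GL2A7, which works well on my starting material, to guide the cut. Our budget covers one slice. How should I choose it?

Best answer: Normally you would cut level with the western band, but your guide lane will probably show nothing. PNGase F can eliminate GL2A7 recognition even though LAMP-2 remains in the gel.

Guide the cut with an antibody already verified on the deglycosylated mouse protein, perhaps one against your isoform's cytoplasmic tail. Look around 40-50 kDa and excise the matching region.

Before committing the preparation, blot a small digest and a no-enzyme control with each antibody. Other groups' experience with GL2A7 is uneven, and this will establish which antibody can locate your product.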